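In fission yeast, a Chk1 mutant expressed from a multicopy plasmid can be phosphorylated after UV damage yet show no mobility shift on an anti-tag blot of whole-cell extract. This happens even when wild type shifts on the same blot. That control shows only that the wild-type response is detectable, so scoring a missing shift as "unphosphorylated" can give a false negative.

**What should I do when a mutant does not shift?**

Immunoprecipitate it and blot for phosphorylated serine 345 (S345). This reveals phosphorylation that the direct blot misses, although it consumes much extract and antibody.

For HA-tagged Chk1, prepare extract with phosphatase inhibitors. Rotate 10 mg of protein with 100 µL of F7 anti-HA antibody in 500 µL for one hour at 4°C. Add 50 µL of protein A beads for another hour at 4°C. Wash three times in lysis buffer and boil for five minutes in 120 µL of 2× Laemmli buffer. Run two 55 µL portions on 8% gels. Probe one blot for phospho-S345 (SN252-1) and the other for HA (Y11), each at 1:1000.

**How do I score the result?**

For each shift-negative mutant, compare immunoprecipitates from untreated and UV-treated (100 J/m²) cells, alongside wild type and nonphosphorylatable S345A. Score a reproducible, damage-induced phospho-S345 band that S345A lacks as phosphorylation, however weak. This exposes a false negative without identifying its cause. If the mutant stays blank despite comparable Chk1 recovery and a strong wild-type response, record only "no detectable S345 phosphorylation," because this assay also has a detection limit. If recovery is poor or controls fail, repeat the assay.

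**Why does the direct blot miss it?**

The phosphorylated mutant does shift but gives a weaker signal than wild type, so it is likely too scarce to detect directly. It may instead shift less far and be hidden by the strong unshifted band. The retest is useful either way.

**How widely does this apply?**

The false negative is established for multicopy Chk1-D469G after UV, whereas D469A stays negative even after immunoprecipitation. The problem may also affect integrated alleles or other species. The retest says nothing about other phosphorylation sites, so it cannot resolve mutants lacking S345.

**When is the direct blot enough?**

It suffices when you see a clear damage-induced shift, in wild type or a mutant. If a mutant retains S345 but fails to shift, immunoprecipitate and blot for phospho-S345 and the tag before scoring it negative.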